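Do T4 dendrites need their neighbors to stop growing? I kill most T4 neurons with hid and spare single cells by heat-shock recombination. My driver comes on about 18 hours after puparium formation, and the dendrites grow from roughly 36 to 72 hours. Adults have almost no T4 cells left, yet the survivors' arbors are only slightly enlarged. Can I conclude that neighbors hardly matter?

Best answer: First measure how much neighbor membrane remains at 36, 48 and 72 hours. Dying and being cleared can take days, so about half may persist two days after driver onset, possibly still providing contact cues. That estimate rests on few brains, so check yours. Coexpress membrane GFP with hid, calculate R = mean GFP / mean neuropil counterstain in matched regions, and take loss as 1 − mean R(ablated) / mean R(same-stage controls). Also test a driver starting near puparium formation. Even if adults look identical, choose whichever removes more during growth while preserving the neuropil.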